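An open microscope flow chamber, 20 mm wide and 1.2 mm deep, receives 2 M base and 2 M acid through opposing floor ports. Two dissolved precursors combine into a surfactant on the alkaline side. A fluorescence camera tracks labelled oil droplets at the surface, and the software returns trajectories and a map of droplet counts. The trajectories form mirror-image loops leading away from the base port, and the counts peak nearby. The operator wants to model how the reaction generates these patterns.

A droplet track records the motion of the liquid beneath it, whatever caused that motion. Write its velocity as u(feeds) + u(surfactant) + v, where v is drift relative to the surrounding surface.

The first term can be large. For depth h, width L and viscosity μ, balancing hydrostatic pressure differences against viscous drag gives Δρgh³/(48μL). With Δρ near 50 kg/m³, this approaches 1 mm/s before dilution. Fitting the loops entirely to surface tension would silently set that term to zero.

Omitting a precursor removes the product surfactant while retaining the feeds. Therefore omit each in turn, at unchanged depth and flow rate, and average the velocities over about two minutes. Loops common to both omissions need no product, although speed differences may show that it contributes.

Droplets can circulate without gathering, so compare the count maps separately. A peak appearing only with both precursors assigns clustering to surfactant formation.

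These subtractions leave heat, salt and any emulsifier in place. Before modelling u(feeds) as buoyancy, reverse the density contrast with a nearly surface-inactive additive and check that the flow weakens or reverses.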